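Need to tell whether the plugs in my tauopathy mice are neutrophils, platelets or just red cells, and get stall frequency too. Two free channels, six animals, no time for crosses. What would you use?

I'd use rhodamine 6G and Hoechst 33342 alongside your plasma dextran. Together they separate leukocytes, platelets and red cells in one session. They also avoid anti-Ly6G, which can release neutrophil plugs and lower the frequency you're trying to measure.

1. Label plasma with 70 kDa Texas Red dextran, about 50 µl at 2.5%. If you use FITC dextran, that works with rhodamine in an orange or red channel, but check bleed-through.
2. Take your frequency stacks with dextran alone first, so each mouse has its own baseline. Use 1 µm steps through the top 300 µm or so, with light, steady anaesthesia or an awake mouse.
3. Inject about 0.1 ml of rhodamine 6G at 1 mg/ml and 50 µl of Hoechst at 5 mg/ml intravenously. Wait ten minutes and repeat the stacks, starting near 800 nm, since Hoechst excites poorly at 920 nm.
4. Classify each plug. Rhodamine with a nucleus means a leukocyte, rhodamine without one means platelets, and an unlabelled shadow means red cells. Record mixed plugs separately, and check in depth that the nucleus is inside the lumen, because endothelial nuclei label too.
5. Score blind, calling a segment stalled if its cells don't move for a fixed period, such as five seconds. Aim for 2,000 to 3,000 segments per mouse, since stalls may affect only 0.5 to 2%, and use the mouse as your unit.

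The dyes identify leukocytes rather than neutrophils specifically, although a lobed nucleus is a good clue. For confirmation, give about 0.1 mg/kg of fluorescent anti-Ly6G (clone 1A8) in a final session, once all frequency data are collected, or stain sections for Ly6G and CD41.

If your laser can't excite Hoechst, use that Ly6G label with a non-blocking anti-GPIbβ platelet label in your two channels, again after the dextran-only stacks. Bear in mind that even this dose may weaken adhesion and undercount neutrophil plugs. That effect is inconsistent and uncertain in tauopathy, so compare stall counts in the same volumes before and after injection. With only six animals, check the channel separation on a spare wild-type first.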